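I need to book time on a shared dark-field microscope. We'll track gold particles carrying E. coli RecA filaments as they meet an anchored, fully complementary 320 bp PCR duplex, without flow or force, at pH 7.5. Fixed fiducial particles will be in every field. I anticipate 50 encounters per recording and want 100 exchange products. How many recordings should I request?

Stage drift needn't affect the booking, since the fiducials let you subtract it. Your schedule hangs on how often a visitor gets into a substrate with no unpaired region. That can be very seldom, probably because invasion is hard to initiate, and extra hours do little for a rate near zero.

With conventional beads, short blunt targets almost never exchange at your pH. I suspect that gold won't change this, so you could use the whole booking and collect almost nothing.

First remake the target, shortening the outgoing strand so that the anchored one has 35–40 exposed nucleotides, complementary to the invader, at both ends. Gel-purify it. In the bead assay this gives about 10–20% stable tethers and little RecA-independent capture, and about 65% of those tethers are products. Provisionally, 100/(50 × 0.15 × 0.65) means 21 recordings. Take one session to compare both targets, with and without RecA, and book the rest from your measured efficiency.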